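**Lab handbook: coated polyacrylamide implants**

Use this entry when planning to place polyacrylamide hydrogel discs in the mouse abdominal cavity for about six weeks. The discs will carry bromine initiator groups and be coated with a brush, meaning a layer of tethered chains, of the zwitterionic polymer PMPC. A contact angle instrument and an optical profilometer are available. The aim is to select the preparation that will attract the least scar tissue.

1. **Do not rank by wetting.** On poly(vinyl alcohol) at this site, micrometre-thick PMPC wets perfectly yet makes capsules several times thicker than bare gel does, while a nanometre brush prevents them at 40 days. Smooth PMPC on polyacrylamide stays largely scar-free here, but whether thickness matters on this gel is unsettled. If it does so in the same way, wetting would mislead you.
2. **Prepare bare, short-brush and thick-brush discs.** Free initiator shortens the chains, so start the short version at 50 mM 2-hydroxyethyl 2-bromoisobutyrate to 500 mM monomer.
3. **Verify surface phosphorus.** A short brush can escape a droplet test.
4. **Measure roughness hydrated, with one lens and scan area.** This gives a cheap warning, with no pass mark. Test the short brush first if the thick one is severalfold rougher than bare gel, and keep both if it is smooth. If the short one is much rougher, first try more free initiator.
5. **Implant for about 40 days with bare and initiator-only controls.** Only this measures scarring. Adopt a coating only if it beats bare gel on capsule frequency and thickness.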